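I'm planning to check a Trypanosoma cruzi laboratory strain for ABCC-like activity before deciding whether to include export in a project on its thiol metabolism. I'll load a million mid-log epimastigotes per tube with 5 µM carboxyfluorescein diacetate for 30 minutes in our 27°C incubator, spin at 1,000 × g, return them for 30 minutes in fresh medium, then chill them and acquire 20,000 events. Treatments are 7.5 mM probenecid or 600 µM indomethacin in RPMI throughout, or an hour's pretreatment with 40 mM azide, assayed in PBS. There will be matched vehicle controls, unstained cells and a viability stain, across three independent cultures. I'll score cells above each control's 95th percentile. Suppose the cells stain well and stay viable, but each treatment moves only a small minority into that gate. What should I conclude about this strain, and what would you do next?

That result would show little inhibitor-sensitive dye retention under these conditions, which is weak evidence that the strain lacks ABCC-like export. For an active transporter to fill your gate, the dye must be cleaved inside the cells, the controls must expel much of it in the time allowed, and the treatments must stop them.

Good staining settles loading and esterase activity, and preserved viability argues against leakage through damaged membranes. Your event count and three cultures make sampling error unlikely. The gate could hide a modest shift in a broad population, although your existing histograms would reveal that. Incomplete inhibition is more plausible, since probenecid and indomethacin may act weakly on the parasite's transporters, while azide is reversible and may leave enough ATP from substrate-level phosphorylation.

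What worries me most is that nothing shows the controls losing any dye. All three treatments depend on that, so their agreement is less reassuring than it looks. Although 27°C suits epimastigote growth, export of this foreign substrate could be slow enough there that thirty minutes leaves the controls nearly full. Even perfect inhibition would then add little fluorescence, and you would see exactly these bright, healthy, barely shifted cells. I can't be sure temperature is limiting, but a single endpoint cannot separate slow export from none.

Keep export in the project for now, and run one direct efflux test. Split a loaded batch between ice, 27°C and 37°C, with and without your two drugs, and follow the median fluorescence of live cells at 0, 30, 60 and 90 minutes. Loss that the drugs slow supports ABCC-like activity, though if it appears only at 37°C, it shows capacity rather than a role at growth temperature. Loss that ignores them leaves the route unidentified. If the dye stays put throughout, give export low priority, remembering that carboxyfluorescein is only a stand-in for thiol conjugates.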